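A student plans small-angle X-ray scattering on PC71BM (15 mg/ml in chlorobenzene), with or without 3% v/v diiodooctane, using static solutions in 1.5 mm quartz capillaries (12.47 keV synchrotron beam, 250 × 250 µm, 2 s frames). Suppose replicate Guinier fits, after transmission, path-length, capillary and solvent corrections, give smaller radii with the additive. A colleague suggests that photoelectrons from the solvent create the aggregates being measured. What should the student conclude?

Your colleague's suggestion can be sized with a dose estimate. Chlorine absorbs strongly at 12.47 keV, so 1.5 mm of chlorobenzene stops roughly 80% of the beam, mostly by photoabsorption. The illuminated volume holds only about 0.1 mg of liquid. Assuming 10¹¹ to 10¹² photons per second, one 2 s frame deposits roughly 3–30 kGy. At a rough radical yield of 0.1–0.3 µmol per joule, that generates about 0.3–10 mM radicals, against 15 mM PC71BM.

Fullerenes capture radicals and electrons efficiently, and the products can link or become less soluble. Diffusion clears little of a 250 µm spot in two seconds, so they stay in the beam. Because Guinier fits weight large particles heavily, converting even a few percent into clusters could shift the radius within the first frame.

The effect need not cancel between samples. Diiodooctane raises the absorption coefficient by roughly 30%, which alone might suggest more damage, but it also captures electrons and supplies iodine and alkyl radicals that could cap fullerenes and limit growth. Smaller radii could therefore reflect altered radiation chemistry. Replicates would reproduce this, and transmission corrections would not remove it. Changed contrast is a lesser concern, since the additive lowers it by only a few percent and mainly affects intensity, provided each blank matches its solvent.

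The student should conclude only that the apparent radius is smaller under these exposure conditions. Beam-induced aggregation is a credible cause, and these data do not establish that diiodooctane breaks up pre-existing aggregates. Repeat with flowing samples, or much shorter, attenuated frames on fresh spots, and extrapolate the radius to zero dose. Compare it with the roughly 0.4–0.5 nm radius of gyration expected for a single molecule. A difference that survives at low dose, ideally confirmed by neutron scattering, would support a real additive effect, whereas convergence would identify an artefact.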